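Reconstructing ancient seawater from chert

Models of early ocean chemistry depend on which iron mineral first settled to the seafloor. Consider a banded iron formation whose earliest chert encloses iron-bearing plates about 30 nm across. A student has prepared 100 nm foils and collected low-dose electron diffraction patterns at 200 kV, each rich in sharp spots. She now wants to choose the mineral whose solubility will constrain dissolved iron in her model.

The choice requires new patterns. Low dose preserves the enclosing quartz, which dominates the diffraction, and subtracting its reflections leaves double-diffraction spots that can suggest the wrong mineral. Quartz amorphizes faster than greenalite or siderite, so illuminate the whole selected area, avoiding a fully focused probe, until its spots become a halo near 4 Å. Then record and index the surviving reflections. This selectivity has no measured dose thresholds, so try a spare grain first. Adopt greenalite's solubility only if edge-on plates show both 7.2 Å basal planes and the roughly 23 Å superlattice.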